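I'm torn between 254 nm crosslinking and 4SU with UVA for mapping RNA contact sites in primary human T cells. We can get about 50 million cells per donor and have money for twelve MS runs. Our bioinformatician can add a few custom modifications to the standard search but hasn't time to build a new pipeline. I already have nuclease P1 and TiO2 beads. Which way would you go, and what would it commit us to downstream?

I'd go with 254 nm. It needs no labelling, whereas 4SU incorporation is low in resting T cells, varies with donor and activation, and can disturb RNA metabolism. Twelve runs leave little room to optimise that. The catch is low yield, so expect sites mainly on abundant RNA-binding proteins.

It would commit you to the following:

1. Spend two runs on a pilot with and without UV. If it works, use the rest for four donors with matched controls and two spares. If signal is thin, give most of each donor's cells to UV and pool the remainder as a control.
2. Irradiate in a thin layer of cold PBS on ice, lid off, starting around 200 to 400 mJ/cm². Wash out the medium first, since it absorbs UV.
3. Enrich protein-RNA complexes by silica capture or phase separation, then use P1, trypsin and TiO2. Otherwise, phosphopeptides will dominate.
4. Acquire high-resolution HCD spectra and use a search that allows the RNA to fragment. A few ordinary variable modifications will miss many crosslinks with either chemistry. OpenMS NuXL has presets, and FragPipe supports labile mass offsets, so neither needs a new pipeline. Include one to three nucleotides, with water and phosphate losses.
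5. Control the FDR at 1% among crosslinks separately, and accept that some contacts will resolve only to a peptide.

Have your bioinformatician try a public 254 nm dataset before you use donor cells. If the standard search really is your only option, consider RBS-ID, which uses hydrofluoric acid to trim the RNA to a single nucleoside, mainly uridine at 244.070 Da. That simplifies the search considerably, but replaces your P1 and TiO2 steps and requires a lab trained and equipped for HF.

I'd switch to 4SU only if you are already activating and expanding the cells and the pilot is too sparse. In that case, start near 100 µM overnight and check viability and incorporation before spending a run. You'd also need a different adduct list, including 4SU minus H2S with both one phosphate (+306.0253 Da) and two (+385.9916 Da), since the latter may dominate even though P1 leaves monophosphates.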